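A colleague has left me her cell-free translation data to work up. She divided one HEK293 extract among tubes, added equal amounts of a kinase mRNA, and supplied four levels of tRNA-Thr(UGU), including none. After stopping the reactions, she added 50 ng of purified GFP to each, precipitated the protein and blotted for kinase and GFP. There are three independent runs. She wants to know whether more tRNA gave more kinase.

Seeing this tRNA next to GFP makes me check where the GFP came from. When HEK293 cells translate GFP from a co-transfected plasmid, extra tRNA-Thr(UGU) can increase it, even if its codons are optimized and conventionally belong to another tRNA. Dividing by it then hides some or all of the target's gain.

Her GFP went in as finished protein after translation had stopped. Every tube received 50 ng, and no amount of tRNA could have made more. Differences in that band reflect precipitation, loading and transfer, which are just the things I want to correct. I will use the ordinary ratio.

1. I will check that the exposures are unsaturated and that both bands fall within the linear range of detection.
2. I will measure the kinase and GFP bands in each lane, using consistent boxes and subtracting local background.
3. I will divide the kinase signal K by the GFP signal G from the same lane. If part of a pellet was lost, both should have dropped together.
4. Within each run, I will express every tRNA level d relative to the tube with no addition, so that fold change = [K(d)/G(d)] / [K(0)/G(0)]. Keeping this comparison within a blot avoids mixing exposures.
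5. I will average the log fold changes across the three runs and convert back for the figure, showing the individual points as well. Each run counts as one replicate.
6. I will look for a consistent trend with dose and judge its size against the scatter between runs.

Equal extract and equal mRNA make the starting reactions comparable, and the spike covers the handling afterward. I can send her the dose curve from the data already here, with a legend saying that kinase yield was corrected for recovery using purified GFP.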